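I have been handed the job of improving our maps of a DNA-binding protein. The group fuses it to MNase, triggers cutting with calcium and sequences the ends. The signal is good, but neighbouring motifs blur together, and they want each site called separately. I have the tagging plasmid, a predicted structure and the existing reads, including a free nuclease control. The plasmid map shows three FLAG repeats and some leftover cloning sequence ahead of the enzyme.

My first impulse is to delete that apparent clutter, but those residues are part of the roughly 33 that give the enzyme its reach. What is the tether attached to? If it hangs from a long floppy tail, trimming will hardly move the cuts. If a folded domain holds it away from DNA, I could lose cutting altogether. So I will keep it, inspect both termini in the model, and try the opposite end if I need another pattern.

The existing reads may be enough. I will multiply end counts by genome size over mapped fragments, subtract the control treated likewise, and average around strong, lone motifs facing the same way. That template, backed by single-motif mutations, should help untangle neighbours. I should also check that digestion lasted 10–60 seconds, since minutes add background.

Any new fusion must show calcium-dependent cutting on a gel before I build on it. The evidence against short linkers covers few proteins, so I can still try one, provided the long version runs next to it.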